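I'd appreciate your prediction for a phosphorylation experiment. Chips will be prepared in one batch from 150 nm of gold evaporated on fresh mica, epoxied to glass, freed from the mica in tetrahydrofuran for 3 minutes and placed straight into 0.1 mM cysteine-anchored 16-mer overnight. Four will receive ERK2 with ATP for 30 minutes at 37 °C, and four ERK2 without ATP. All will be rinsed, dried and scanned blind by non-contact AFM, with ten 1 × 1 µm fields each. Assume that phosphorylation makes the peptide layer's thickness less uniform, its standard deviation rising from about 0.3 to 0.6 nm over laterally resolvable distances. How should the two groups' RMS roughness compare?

My first thought is the gold, because a thin peptide film follows whatever lies beneath it. The top of an evaporated film can have nanometre-scale grains, but here the exposed face grew against mica and should have a roughness of roughly 0.2 to 0.3 nm. Independent contributions add in quadrature, so the gold would need to approach 1 nm to shrink the difference to around 0.1 nm. That is unlikely for this surface.

Could the tetrahydrofuran spoil that flatness? It can swell epoxy and wrinkle the gold, or carry residue onto it. However, three minutes is brief, and properly cured epoxy sandwiched between glass and 150 nm of gold is exposed mainly at its edges. I would expect occasional recognisable defects, shared by both groups of the batch.

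Then I consider what the incubation leaves behind. Some ERK2 may survive rinsing, but both groups receive it, so it should mainly raise their common background. ATP could alter enzyme retention or adsorb itself, but it is small and soluble, and the gold is already covered by thiol-bound peptide. I see no particular reason for either effect to cancel a doubling of the film's height variation.

I therefore expect the ERK2 plus ATP chips to be clearly rougher. Allowing for the gold, my rough estimate is 0.65 to 0.7 nm RMS with ATP against 0.35 to 0.45 nm without it. That is about 1.6 to 1.8 times higher, with any residual protein raising both values and narrowing the ratio somewhat.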